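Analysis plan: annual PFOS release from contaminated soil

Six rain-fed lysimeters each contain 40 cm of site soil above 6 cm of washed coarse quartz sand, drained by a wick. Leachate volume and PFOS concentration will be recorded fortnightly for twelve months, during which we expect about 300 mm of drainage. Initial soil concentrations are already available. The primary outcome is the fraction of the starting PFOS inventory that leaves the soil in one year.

Leachate concentrations arise from soil release followed by passage through drained sand, whose air-water interfaces retain PFOS. At roughly 65 mm of drainage per centimetre, our bed could delay breakthrough by 390 mm, exceeding the year's total. Leachate alone would therefore understate release.

We will extract each entire bed, including pore water, and calculate the outcome as (leachate mass + bed mass)/initial soil inventory, all as PFOS. Because the delay is uncertain severalfold, we will compare PFOS and bromide breakthrough through a spare bed under realistic unsaturated flow.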